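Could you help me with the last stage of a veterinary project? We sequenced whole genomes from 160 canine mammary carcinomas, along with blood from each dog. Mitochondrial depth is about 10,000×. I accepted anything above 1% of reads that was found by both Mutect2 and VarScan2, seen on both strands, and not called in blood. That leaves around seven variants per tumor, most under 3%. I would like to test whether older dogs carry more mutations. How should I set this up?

Decide which calls to count before you fit anything against age, and start from a 5% cutoff. Seven per tumor, mostly near your lower limit, could be a severalfold overcount. Depth only shrinks sampling noise. A systematic error can appear on both strands, fool two programs reading the same data, and land at 1.2% in the tumor but 0.8% in blood.

1. Make a trusted set of calls found by both programs, above 5% in the tumor, below 1% in blood, and backed by at least two reads per strand. The human exclusions, 513–525 and 3105–3109, do not transfer, so identify and mask error-prone sites in the dog reference.

2. Plot this set by substitution, strand and flanking bases. Expect mainly heavy-strand C>T and light-strand T>C. Keep the control region apart, since the bias reverses there in humans.

3. Draw the same plot for calls at 1–2%, 2–3% and 3–5%. This comparison decides the matter. Watch for fading strand bias and more transversions, above all T>G. A screen for oxidative C>A alone would miss that.

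4. If T>G makes up a fraction p of a bin and r of the trusted set, at least about (p − r)/(1 − r) of that bin is artifact, assuming real mutations share one spectrum at all levels.

5. Go below 5% only if every bin you add resembles the trusted set. Compare your burden and recurrent sites with other canine data if any are available.

6. Regress the resulting counts on age, and list abnormal lower calls as unresolved without extrapolating from them.

The 5% default rests on limited human evidence, so let your own plots decide for dogs. It also discards some real mutations. If those matter to your question, test a subset in fresh, error-corrected libraries.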